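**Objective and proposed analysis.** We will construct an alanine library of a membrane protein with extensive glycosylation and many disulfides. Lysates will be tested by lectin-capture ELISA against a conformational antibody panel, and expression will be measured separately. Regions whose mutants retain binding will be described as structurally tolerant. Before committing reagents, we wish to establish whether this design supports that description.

**Assessment.** The design needs a second format. In hepatitis C E1E2, a protein of this class, lectin ELISA can pass mutants that flow cytometry flags as globally misfolded. The reason is unresolved, and neither assay is established as more accurate. We will test whether our protein is affected.

**Procedure.** Antibodies will be titrated against wild type into the linear range. About ten ELISA-passing mutants, including buried and conserved positions, will be transfected in replicate. Each transfection will supply ELISA at usual and linear-range dilutions, plus flow cytometry after 4% paraformaldehyde fixation and 0.1% saponin permeabilization. Every run will include wild-type, mock, misfolded and expression controls.

**Scoring.** Percent binding will equal 100 × (mutant − mock)/(wild type − mock). Values below 50% for the entire panel will indicate possible global misfolding. Each conclusion will specify its format, and passing both will not be taken to demonstrate function.

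**Decision rule.** If calls match, we will retain ELISA and spot-check mutants central to our claims. If dilution reconciles them, we will use the diluted conditions. Otherwise, we will assay the affected region in both formats, record discordant mutants as format-dependent and withhold the word "tolerant" pending independent stability or functional support.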